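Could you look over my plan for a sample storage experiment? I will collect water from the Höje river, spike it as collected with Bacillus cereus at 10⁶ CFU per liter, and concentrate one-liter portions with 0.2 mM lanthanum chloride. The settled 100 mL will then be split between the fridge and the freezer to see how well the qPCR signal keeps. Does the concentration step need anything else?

The usual approach is lanthanum alone, and its flaw is that it can give no enrichment in non-autoclaved tap water despite working in autoclaved water. That is where adding 20 mM sodium bicarbonate first helps. Your samples, however, are B. cereus in Höje river water, where lanthanum by itself captures about three quarters and bicarbonate adds nothing. Other rivers might differ, but you aren't sampling them. Go ahead with 0.2 mM LaCl₃ alone, mix for 20 minutes, settle for an hour and homogenize the bottom 100 mL before splitting it.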